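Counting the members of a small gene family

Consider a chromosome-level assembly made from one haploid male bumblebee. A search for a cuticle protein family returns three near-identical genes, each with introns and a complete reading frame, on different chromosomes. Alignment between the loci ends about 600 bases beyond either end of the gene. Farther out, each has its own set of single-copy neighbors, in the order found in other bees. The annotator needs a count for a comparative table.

The count is three. Such a total can be inflated when a large endogenous DNA virus carries a host-like gene and occurs many times in the genome. The copies then share long flanks, because the unit being repeated is the virus. Here the similarity stops just outside the gene, and each copy sits among ordinary bee genes, so there is no larger element to reconstruct. A haploid source also excludes uncollapsed alleles. Enter the genes as host paralogs, and infer their duplication history by reconciling the gene tree with the species tree as usual.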